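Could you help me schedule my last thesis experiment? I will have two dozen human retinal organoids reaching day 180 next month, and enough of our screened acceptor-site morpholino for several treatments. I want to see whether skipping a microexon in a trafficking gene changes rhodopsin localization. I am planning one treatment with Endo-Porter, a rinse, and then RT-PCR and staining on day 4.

Set aside four weeks. Skipping accumulates that slowly in day 180 organoids, so day 4 could make a good oligo look poor and push you toward harmful concentrations. This is known from one PROM1 oligo, so check yours by RT-PCR at weeks 1 and 4. Don't stake your thesis on one rinsed-out treatment, as the buildup may or may not depend on continued uptake. Apply 10 µM with 6 µM Endo-Porter each week, run control morpholino alongside, track lactate dehydrogenase against untreated organoids, and stain at week 4.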